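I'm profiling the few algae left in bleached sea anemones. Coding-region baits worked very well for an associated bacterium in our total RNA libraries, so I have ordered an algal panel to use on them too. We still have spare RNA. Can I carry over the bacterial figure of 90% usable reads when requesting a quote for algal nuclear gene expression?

That figure could leave you badly short. Algae are eukaryotes, and capture from total RNA may retain so much multimapping rRNA that only 20-30% of algal reads count. Bleached animals belong at the low end. Make poly(A)-selected libraries from your spare RNA and capture those, expecting around 50%.

Request reads equal to desired counts / (algal-mapped fraction × coding fraction), with room for duplicates. Because findings vary among labs, first measure both fractions and rRNA in your palest anemone, mapping to all partners without discarding multimappers.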